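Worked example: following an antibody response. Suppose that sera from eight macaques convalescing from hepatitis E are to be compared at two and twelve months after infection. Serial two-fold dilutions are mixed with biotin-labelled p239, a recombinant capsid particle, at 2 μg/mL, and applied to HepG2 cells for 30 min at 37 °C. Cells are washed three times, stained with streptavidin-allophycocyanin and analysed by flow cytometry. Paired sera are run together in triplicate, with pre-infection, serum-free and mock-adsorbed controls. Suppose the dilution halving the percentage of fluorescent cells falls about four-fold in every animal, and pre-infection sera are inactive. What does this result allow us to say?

I start with what is being measured, which is how far each serum can be diluted and still keep capsid particles off cells. The inactive pre-infection sera argue against nonspecific inhibition, and running the pairs together means that any dependence of the endpoint on particle concentration or gating applies to both time points. A shift of two dilution steps in all eight animals is convincing.

My main question is whether blocking attachment for 30 minutes tracks neutralization, since infection also requires entry and uncoating. Antibodies acting only at those later steps would be missed. But p239 contains the protruding domain of the ORF2 capsid protein, which mediates attachment and carries the dominant conformational neutralizing epitopes. To cancel a four-fold fall, antibodies invisible to this assay would have to supply most of the neutralizing activity at twelve months and grow enough to replace what was lost. I see no reason to expect that in convalescent animals, so this limitation is unlikely to change the direction of the result.

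I also wonder whether early IgM, which could block or aggregate particles efficiently, raises the two-month titre. It may contribute, but its disappearance would be part of the real waning of serum activity. It would matter only if I attributed the whole decline to IgG or tried to extrapolate a constant decay rate.

I would conclude that infection induced antibodies that block capsid binding, and that their titre fell to about a quarter between two and twelve months. That is reasonable surrogate evidence of waning serum neutralizing activity, although an infectivity assay might not give exactly the same fold change. It does not show that the animals have lost protection, which also depends on the remaining titre and on immune memory.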